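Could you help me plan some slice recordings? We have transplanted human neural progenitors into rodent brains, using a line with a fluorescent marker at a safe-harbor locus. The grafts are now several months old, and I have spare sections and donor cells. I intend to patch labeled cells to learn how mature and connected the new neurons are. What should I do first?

First find out how many human neurons you can actually see. Even safe-harbor reporters can turn off as neurons develop, so labeled cells may give too immature a picture. Only limited observations support this, which makes your own tissue the best guide.

Stain spare sections for a human marker, NeuN and DCX. Choose human neurons without looking at the label, then score its unamplified brightness against what your rig can detect. Call the targetable share in each animal f, and check whether mature cells are disproportionately dark. Also confirm that your donor cells start out almost uniformly fluorescent, and differentiate some to look for fading.

Next, patch across the brightness range, including unlabeled cells. Record their locations, fill them with a contrasting dye and verify that they are human neurons.

Weight the proportion with input among visible neurons by f, weight that among invisible neurons by 1 − f, and add the two. If you only obtain labeled cells, say so and acknowledge that better-connected neurons may be missing. Either way, spontaneous currents cannot establish host input.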